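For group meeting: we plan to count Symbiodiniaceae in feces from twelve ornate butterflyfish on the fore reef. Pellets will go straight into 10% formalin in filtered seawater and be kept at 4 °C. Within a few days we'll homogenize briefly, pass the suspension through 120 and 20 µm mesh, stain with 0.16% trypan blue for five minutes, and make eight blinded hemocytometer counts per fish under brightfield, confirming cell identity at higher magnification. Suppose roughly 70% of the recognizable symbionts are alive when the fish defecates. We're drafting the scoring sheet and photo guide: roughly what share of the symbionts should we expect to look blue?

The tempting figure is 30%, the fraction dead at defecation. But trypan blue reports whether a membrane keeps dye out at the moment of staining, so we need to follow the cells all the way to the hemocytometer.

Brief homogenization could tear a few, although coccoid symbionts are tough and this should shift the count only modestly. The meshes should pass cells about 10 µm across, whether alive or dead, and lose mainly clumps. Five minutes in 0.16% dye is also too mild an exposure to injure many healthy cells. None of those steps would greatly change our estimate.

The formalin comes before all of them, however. It will kill every cell, so the forecast depends on whether a symbiont killed by fixative admits dye as readily as one that died beforehand. Fixed animal cells often do stain, but ours are walled algae given only a brief exposure, and that comparison need not carry over. General principles take us no further. What has been found experimentally for these particular cells, on limited evidence, is that those entering 10% formalin alive tend to keep excluding trypan blue, whereas previously dead ones take it up.

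With 70% alive when the pellets go straight into fixative, our forecast is about three blue cells in ten, with the rest golden-brown. We can use the fixed samples as planned, identifying symbionts by shape and scoring them by color, since a dead cell may still look intact.

There is some risk that our storage or homogenizing blurs the distinction. Before finalizing the guide, we will put a known mixture of healthy and heat-killed symbionts through the whole procedure, with the same days in formalin, and check that the blue share matches the share we killed.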